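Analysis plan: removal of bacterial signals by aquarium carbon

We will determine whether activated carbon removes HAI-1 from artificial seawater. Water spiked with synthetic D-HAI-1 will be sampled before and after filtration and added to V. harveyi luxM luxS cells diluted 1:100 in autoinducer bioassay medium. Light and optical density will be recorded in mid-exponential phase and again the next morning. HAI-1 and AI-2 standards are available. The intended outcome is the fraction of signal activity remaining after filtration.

The reporter retains its CAI-1 synthase, so the two readings probably involve different signal blends and will not be pooled. Early on, unoccupied receptors keep light repressed, and we expect HAI-1 alone to reach only about 0.1% of the AI-2 response. Darkness therefore cannot demonstrate removal. Morning brightness may depend partly on accumulated CAI-1.

The primary endpoint will be early enhancement of 0.15 µM AI-2, whose light should roughly double with 0.1 µM HAI-1. With R defined as blank-corrected light over optical density, we will calculate:

E = R(sample + AI-2) − R(sample) − R(AI-2) + R(vehicle).

Because the enhancement saturates, samples and standards will be serially diluted in matching unspiked water. We will convert E to HAI-1 equivalents only on the rising part of the standard curve, correct for dilution, and divide the filtered value by the unfiltered value.

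Published experience is mixed, and CAI-1's involvement is unconfirmed. Before analysing samples, we will verify the enhancement with standards and test HAI-1 at both times on a triple synthase mutant, with and without CAI-1.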